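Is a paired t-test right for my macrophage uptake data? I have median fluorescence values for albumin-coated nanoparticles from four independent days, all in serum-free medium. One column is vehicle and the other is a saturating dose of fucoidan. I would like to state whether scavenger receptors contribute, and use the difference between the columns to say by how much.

That difference could understate the contribution or erase it, since fucoidan may also drive uptake upward. Bare polymersomes show this in serum-free RAW 264.7 cells, although its generality is unknown.

You need four columns, collected together: your present two and the same treatments with albumin-free particles. Subtract cell-only backgrounds, take logs, and test the interaction between coating and fucoidan, with day as a block. This asks whether albumin changes the response to fucoidan. An increase without albumin that becomes a decrease with it supports recognition, but does not give a validated percentage of receptor-mediated uptake.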